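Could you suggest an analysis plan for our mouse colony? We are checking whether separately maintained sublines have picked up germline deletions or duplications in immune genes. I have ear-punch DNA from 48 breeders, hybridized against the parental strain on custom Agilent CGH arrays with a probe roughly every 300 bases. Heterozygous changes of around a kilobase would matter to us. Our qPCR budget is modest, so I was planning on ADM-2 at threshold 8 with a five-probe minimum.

A kilobase gives you only about three probes, so your minimum would exclude those events. Threshold 8 alone could cost half your genuine calls, yet still admit weak shifts that accumulate score over dozens of probes.

Begin by repeating any array whose derivative log ratio spread is 0.3 or higher; ideally it should be 0.2 or lower. Generate candidates at threshold 6, using centralization and GC correction but no Fuzzy Zero. Allow two-probe intervals, and require an absolute mean log2 ratio over 0.3.

Save your budget at the next stage. Drop a candidate unless one third or more of its probes reach +0.5 (gains) or −0.8 (losses), with two required when there are three. Real heterozygous changes usually pass, and shallow artifacts usually fail.

With a colleague, look through all target regions, called or not. Rate candidates as likely, possible or unlikely against neighbouring probes and noise, and spend your qPCR on the first two groups.

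I cannot vouch for these cutoffs in mice. Tally the confirmed and refuted calls they retain, including small known variants, and loosen them if genuine ratios look compressed.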